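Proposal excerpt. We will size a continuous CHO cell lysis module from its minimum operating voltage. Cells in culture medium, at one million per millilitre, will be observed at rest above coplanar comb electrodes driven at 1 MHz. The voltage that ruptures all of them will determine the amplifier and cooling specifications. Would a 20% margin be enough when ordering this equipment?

Review. The margin rests on a measurement in which the applied force can rearrange the sample. Anything pushed into a low-exposure pocket and left there will look unusually resistant. Red cells in saline do this over such electrodes: negative dielectrophoresis holds them at the electrode centres, alive at voltages that completely lyse flowing cells. I suspect CHO cells will too, so you might buy oversized equipment or obtain no specification at all.

Measure the threshold under continuous flow before ordering. Starting at 1–2 mm/s and maximum voltage, wait several transit times, then verify that cells enter without exiting or building up. Reduce by 1 V at a time until survivors appear, keeping the outlet well under 50 °C. Repeat up to production speed, where the requirement will probably be highest, and add your margin to that value.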